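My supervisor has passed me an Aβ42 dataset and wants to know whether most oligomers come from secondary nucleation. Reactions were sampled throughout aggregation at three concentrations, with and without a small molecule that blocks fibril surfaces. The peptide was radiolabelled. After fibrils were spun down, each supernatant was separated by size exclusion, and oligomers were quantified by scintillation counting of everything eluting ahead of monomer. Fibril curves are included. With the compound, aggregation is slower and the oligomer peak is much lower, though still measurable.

I should first be clear about what a lower signal means. When oligomers are detected by something they do, such as letting calcium into vesicles, an inhibitor can silence them after formation and appear to have prevented their production. Here they were measured by radiolabel. An oligomer gives the same counts whether or not it can damage a membrane, so that ambiguity does not arise. I can read the drop as less soluble oligomer and do the usual kinetic analysis.

First, I will subtract background and convert counts to concentration in monomer equivalents, using the labelled stock as my standard. I will use the same fraction boundaries throughout and check recovery as I would for any column run.

Second, I will normalise the fibril curves and extract their half-times. The treated reactions are slower, so I will compare oligomer levels at each reaction's own half-time. A fixed clock time would compare different stages of aggregation.

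Third, I will fit the fibril curves across all three concentrations. That gives me free monomer m, fibril mass M and an estimate of how strongly the compound reduces secondary nucleation.

Fourth, I will fit the untreated oligomer concentrations O globally to dO/dt = k₁m^p + k₂m^q·M − k₃O. The terms describe primary production, secondary production and loss, with p and q as reaction orders. For the treated reactions, I will let k₂ change, hold the other parameters fixed and inspect the residuals.

Fifth, I will integrate the two production terms over the untreated reaction and calculate the secondary share, taking its uncertainty from the fit.

If the model describes the data and that share dominates, I will report that most of the recovered oligomers arise by secondary nucleation and that the compound reduces their formation. The statement will cover oligomers stable enough to survive separation. The existing data are enough to get on with this today.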